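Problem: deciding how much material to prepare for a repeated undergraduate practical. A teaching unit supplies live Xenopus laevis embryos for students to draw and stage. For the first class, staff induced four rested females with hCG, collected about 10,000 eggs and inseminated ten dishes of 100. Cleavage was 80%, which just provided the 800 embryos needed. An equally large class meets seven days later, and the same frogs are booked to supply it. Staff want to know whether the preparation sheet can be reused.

An embryo count is the product of two things, the eggs inseminated and the fraction that go on to cleave. A repeat induction affects the egg supply and that fraction differently. The ovary carries oocytes at all stages, so another full clutch can be expected a week later. Those eggs, though, tend to fertilise less well. Copying the sheet could leave the class with only about 500 embryos, even with thousands of eggs unused.

**What to do**

1. Retrieve each frog's egg total and cleavage fraction from the first class. A sample of about 200 eggs per frog is enough for the fraction.
2. Assume the same totals, about 10,000 eggs altogether.
3. Reduce the expected cleavage to about two-thirds of its earlier value: 0.65 × 0.80 = 0.52.
4. Divide the class requirement by the result: 800 / 0.52 is about 1,540 eggs. Change the sheet from ten dishes to sixteen, with sperm to match. More frogs would be needed only if you were already using all the eggs.
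5. Give each frog four dishes of her own, so that a failed clutch is easy to identify and discard.
6. Inspect the dishes at the first divisions, and fertilise further eggs from the better clutches if numbers are low.

**If cleavage is still poor**

Compare with eggs from rested females fertilised that day with the same sperm. If those also do badly, suspect the sperm or the conditions. If only the reused frogs do badly, re-induction is the likelier cause.

**Limits**

You can rely more on the full clutches than on the size of the cleavage penalty. The multiplier is cautious, comes from a single colony and is an extrapolation for rates as high as 80%. After several rounds, use your own mean second-class cleavage divided by mean first-class cleavage. Obtain ethical approval for the added stress, and rest the frogs for three months afterwards. Do not assume the figures hold for a third week or another species.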